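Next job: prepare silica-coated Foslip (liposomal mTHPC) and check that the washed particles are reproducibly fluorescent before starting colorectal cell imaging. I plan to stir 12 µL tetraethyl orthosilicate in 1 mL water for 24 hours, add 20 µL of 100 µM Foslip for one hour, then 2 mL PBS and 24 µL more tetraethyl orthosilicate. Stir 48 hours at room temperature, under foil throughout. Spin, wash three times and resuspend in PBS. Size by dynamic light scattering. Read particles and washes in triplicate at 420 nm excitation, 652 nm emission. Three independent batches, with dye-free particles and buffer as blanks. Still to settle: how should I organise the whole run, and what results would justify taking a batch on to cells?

Each batch needs about 73 hours plus washing, so start three independent batches and their dye-free partners on Monday. Add Foslip, PBS and the second silica portion on Tuesday, then wash and measure on Thursday. Keep spins and resuspension volumes identical, and save the first supernatant and every wash.

The input is 2 nmol mTHPC, roughly 0.65 µM in the reaction, which should be readily detectable. The main question is whether the signal belongs to the particles or to leftover Foslip. Three washes should remove most free material, and reading them will show whether they have. Use one gain setting, subtracting dye-free particles from particle readings and buffer from washes. Treat intensities as relative, since packing and quenching affect brightness.

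As rough working limits, take a batch on to cells if its fluorescence is at least ten times the particle blank, the final wash carries under 5% of the particle signal, and sizing gives one main peak with polydispersity below about 0.3. Size and corrected fluorescence should agree within about 20% across the three batches.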